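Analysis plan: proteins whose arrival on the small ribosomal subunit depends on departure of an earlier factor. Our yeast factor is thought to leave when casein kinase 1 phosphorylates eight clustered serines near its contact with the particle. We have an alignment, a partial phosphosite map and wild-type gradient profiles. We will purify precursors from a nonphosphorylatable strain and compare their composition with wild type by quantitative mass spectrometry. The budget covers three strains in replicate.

The usual first choice would be the eight-alanine strain. However, the comparison is informative only if the factor actually stays on the particle. Replacing the whole cluster may weaken binding enough for it to leave without phosphorylation. Particles would then look normal, and we could wrongly conclude that no protein waits for its departure. We will therefore choose the strain by measured retention.

1. Define the core sites from conservation, mapped phosphates and serines spaced three residues apart. If no core emerges, use both halves of the cluster and an overlapping middle set.
2. Build together alanine mutants of the core, overlapping pairs within it, the core plus one neighbour, the noncore serines and all eight. Add a core glutamate mutant.
3. Measure growth, protein level and gradient distribution for all of them, with wild type and the deletion if viable. Calculate the bound fraction as particle signal divided by particle plus free signal.
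4. Select the strongest retention, whatever the number of substitutions. Confirm stalled rRNA processing and test whether overexpression inhibits wild-type cells. If defects are mild, combine the partial mutants with a mild allele of a neighbouring subunit that helps displace the factor.
5. Assay partial and full mutants with purified kinase. Lower phosphorylation with better growth in the full mutant suggests bypass. This pattern is known from one protein, and weaker binding was inferred, so we will test it by salt extraction or by following release after kinase depletion.
6. Submit wild type, the retained mutant and its matching phosphomimetic in the same background. Normalise to core particle proteins. Candidates are proteins depleted in the mutant and restored in the mimic, provided the mimic restores release.

If the sites are redundant, the eight-alanine strain may prove the right choice. If no strain retains the factor, we will postpone the proteomics.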